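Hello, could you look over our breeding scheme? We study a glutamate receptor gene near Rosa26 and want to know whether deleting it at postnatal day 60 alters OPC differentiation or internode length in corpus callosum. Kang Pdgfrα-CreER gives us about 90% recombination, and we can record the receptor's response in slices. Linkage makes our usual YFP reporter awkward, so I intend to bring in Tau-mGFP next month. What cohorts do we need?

You need two cohorts, with different drivers. Kang's clean YFP pattern may not carry over to Tau-mGFP, where fluorescence can fill the CNS at one week and one month alike. Even a lone tamoxifen injection is unlikely to restore single-cell resolution.

For morphology, breed Tau-mGFP to the Rivers Pdgfrα-CreERT2 line. This advice rests on limited experience, so inspect a few animals first at days 7 and 30, including vehicle and Cre-negative controls. Co-stain for PDGFRα, because a subset of OPCs will express GFP too. Once their labeled fractions agree between genotypes, compare fates and internodes. Roughly 60% of labeled callosal cells should normally be myelinating by day 30.

Rivers reaches only about half of OPCs. Estimate deletion from your recordings by dividing the mean response reduction with Rivers by that with Kang, then multiplying by Kang's deleted fraction.

For confirmation, keep Kang and omit Tau-mGFP. From day 7, give about 24 days of drinking water containing 0.2 mg/mL EdU. Check that virtually all OPCs took it up, then compare densities of EdU-labeled, CC1-positive oligodendrocytes. Assess OPC density and survival here too.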